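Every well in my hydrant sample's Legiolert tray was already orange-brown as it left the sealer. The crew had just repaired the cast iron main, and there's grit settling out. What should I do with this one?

Void this tray as unreadable because of color interference, and request a new sample. Color straight from the sealer cannot be growth. It is almost certainly iron from the repair, which mimics the brown positive reaction.

1. Have the crew flush until the water runs clear, then collect in a sterile thiosulfate bottle. Record that this represents conditions after flushing.
2. If the repair water itself matters and you have some within its holding time, mix it and test 10 mL with 90 mL of sterile water. This raises the detection limit to 10 MPN/100 mL. Incubate as usual for potable water, at 39 °C for seven days with humidity.
3. Check the color before sealing, and photograph the new tray for comparison. If it is still tinted, let the grit settle briefly and dilute the upper water, noting that this may undercount Legionella attached to particles. Avoid filtering out the rust, which removes bacteria too.
4. If the color persists, send the water for plate culture by ISO 11731 with acid or heat pretreatment, which doesn't depend on a color change.

Ask for at least 250 mL next time, so you can run the 100 mL and 10 mL versions together and avoid another trip.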